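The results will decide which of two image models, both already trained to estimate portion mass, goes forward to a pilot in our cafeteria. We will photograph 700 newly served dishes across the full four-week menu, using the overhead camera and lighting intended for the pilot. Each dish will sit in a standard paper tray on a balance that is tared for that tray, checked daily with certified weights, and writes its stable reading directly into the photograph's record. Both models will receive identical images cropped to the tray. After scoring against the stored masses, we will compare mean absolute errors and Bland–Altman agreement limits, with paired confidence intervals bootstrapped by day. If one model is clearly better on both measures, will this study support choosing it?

Hot food loses water as it stands, so a dish's mass falls slightly between serving and measurement. That would matter if the photograph and the weight were taken minutes apart. Here the dish is photographed on the balance and the stable reading goes straight into the same record. Evaporation over a few seconds is negligible beside a portion of several hundred grams, and there is little opportunity to pair an image with the wrong mass.

The reference could also shift as the balance warms or paper trays absorb moisture. Daily checks with certified weights limit the first effect, while a moisture change of a few percent in a light tray amounts to about a gram or less. Both models are scored against the same value, and a one-gram reference error can alter the gap between their absolute errors by at most two grams for that dish, usually much less on average. This is very unlikely to create a clear winner. Cropping to the tray also keeps the balance display out of view.

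Dishes served on one day share recipes, cooking batches and servers, so the 700 errors are not independent. Resampling whole days preserves that dependence, and pairing accounts for dishes that both models find difficult. Four weeks provides roughly twenty to twenty-eight days, which makes the intervals somewhat approximate but adequate for a clear difference. Errors may grow with portion size, yet both models face the same portions, so their agreement limits remain comparable.

Finally, the food on offer changes through the menu, and a model could excel on one week's dishes alone. Covering the full cycle with the pilot's own camera and lighting addresses this. Both models are already trained and the photographs are new, so neither can have learned the test images.

A model that is clearly better on both measures can be chosen for this cafeteria's pilot with high confidence. The study should go ahead as planned.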